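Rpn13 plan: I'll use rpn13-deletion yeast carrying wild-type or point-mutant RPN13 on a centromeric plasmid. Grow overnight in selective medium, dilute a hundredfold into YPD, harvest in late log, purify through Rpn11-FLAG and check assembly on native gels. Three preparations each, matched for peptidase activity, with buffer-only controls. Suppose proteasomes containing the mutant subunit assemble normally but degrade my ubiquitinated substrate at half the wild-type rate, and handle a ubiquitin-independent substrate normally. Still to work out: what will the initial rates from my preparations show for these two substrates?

What my initial rate responds to is the summed activity of every proteasome in the tube. The FLAG tag is on Rpn11, so I collect particles whether or not they contain Rpn13. Peptidase matching won't distinguish them, and a native gel could easily miss so small a subunit.

That makes me wonder about plasmid loss in YPD. A hundredfold dilution allows roughly six or seven generations, and centromeric plasmids are lost at roughly one to a few percent per generation. Allowing for some plasmid-free cells in the starter, I'd expect perhaps 10 to 20% at harvest. Neither construct should be lost much faster, since Rpn13 matters little for unstressed growth.

Could that hide the defect? If receptor-free particles work at half speed, like the mutant, a 15% share lowers the wild-type preparation to about 0.93 and leaves the mutant at 0.50, giving a ratio of 0.54. Most cells would have to lose the plasmid to erase the difference.

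Could it create one? If the mutation did nothing, both preparations would contain similar mixtures and give equal rates. A false halving would need massive loss from the mutant culture alone. Plating harvested cells with and without selection would confirm that cheaply.

I therefore expect the mutant preparations to degrade the ubiquitinated substrate at about half the wild-type rate, perhaps slightly above half, and the ubiquitin-independent substrate at essentially the wild-type rate. Buffer-only controls should show little loss of either.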